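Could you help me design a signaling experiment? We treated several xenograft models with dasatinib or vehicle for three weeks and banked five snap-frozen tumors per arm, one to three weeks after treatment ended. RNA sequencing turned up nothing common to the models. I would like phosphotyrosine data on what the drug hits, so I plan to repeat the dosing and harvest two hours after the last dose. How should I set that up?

Your freezer may already hold the answer, so postpone the new animals. Although dasatinib leaves plasma quickly, a course lasting weeks can depress target phosphorylation throughout your collection window. Neither regrowth nor your RNA result rules that out.

1. List each banked tumor's size and days since dosing.
2. Digest the proteins, add isobaric tags, and enrich with phosphotyrosine antibodies followed by metal affinity.
3. Correct loading using channel medians from the antibody supernatant. Centering the phosphopeptides themselves could remove the decrease you want to measure.
4. Compute log2(treated / mean vehicle) within each model. Test across models with Benjamini–Hochberg correction and verify that their directions agree.
5. Run kinase enrichment on the decreased phosphoproteins. Expect lower phosphorylation of Src family kinases, substrates such as tensin, and other targets including DDR1.
6. Check tumor size, protein abundance and immune content as alternative explanations.

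The evidence for persistence covers only one regimen, so judge its strength from your data. You would need timed harvests and tumor drug measurements to separate ongoing inhibition from lasting tissue change.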